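How much can a cell lose before you notice? In smooth muscle from blood vessels, inhibiting protein kinase A signalling can lower overall phosphorylation while the maximal effect on calcium survives. That response probably draws on only a small, saturated share of the kinase.

Platelets are just as discreet. Restrain their myosin motors slightly and they pull about half as hard, yet look much the same under the microscope, probably because shape demands little motor activity. Both readouts seem to have capacity to spare, which brings me to your project.

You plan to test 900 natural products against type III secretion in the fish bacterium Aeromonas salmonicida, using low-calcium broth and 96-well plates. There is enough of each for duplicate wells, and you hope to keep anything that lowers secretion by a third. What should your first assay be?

You are seeking partial losses, so avoid any readout that the remaining activity could sustain. An effector promoter reporter will tempt you, but it may relate to secretion as calcium does to phosphorylation, or shape to force. Your modest inhibitors would then look inert.

In Yersinia, promoter feedback appears to need around 70% inhibition, and 30–50% can pass unseen, however generous the cutoff. I can only suspect this in your species. Start by titrating inhibitors, including a partial one, and compare a supernatant assay for a tagged effector against secretion gels. Once it resolves about 30% inhibition, use it on all 900. Let a promoter reporter select your hits only if it passes that same calibration.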